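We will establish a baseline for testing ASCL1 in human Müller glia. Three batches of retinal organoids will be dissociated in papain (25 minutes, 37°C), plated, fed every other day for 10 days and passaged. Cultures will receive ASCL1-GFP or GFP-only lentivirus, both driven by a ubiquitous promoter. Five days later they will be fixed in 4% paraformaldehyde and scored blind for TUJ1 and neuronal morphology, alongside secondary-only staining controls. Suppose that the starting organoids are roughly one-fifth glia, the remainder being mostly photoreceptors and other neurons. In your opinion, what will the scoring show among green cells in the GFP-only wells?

My first thought is that four-fifths of the starting cells are neurons, and a ubiquitous promoter will turn any transduced survivor green. Could enough persist to give a large neuronal background? Papain is fairly gentle, so many will be alive at plating. But photoreceptors stripped of their tissue contacts fare poorly in ordinary adherent culture, repeated feeding removes loosely attached cells, and passaging tears off neurites and favours cells that reattach readily. Meanwhile, the glia spread and divide.

I can put rough numbers on that. If 5% of the neurons survive both the first ten days and the passage, and the glia expand fivefold, then 80 neurons and 20 glia become 4 neurons and 100 glia. Further glial growth dilutes them again, and surviving photoreceptors will often lack strong TUJ1 and long neurites anyway. For neurons to make up even a quarter of the culture at that expansion, about 40% would have to survive, which seems unlikely after this handling.

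I also wonder about TUJ1 itself, since cultured glia can express some βIII-tubulin, and secondary-only controls won't reveal that because it is real antigen. However, faint staining in a broad, flat cell is readily distinguished from a bright, compact cell body with long, thin processes. It would matter if TUJ1 were scored alone, but morphology is being scored too. GFP itself gives the glia no reason to become neurons.

So I expect the green cells in the GFP-only wells to be overwhelmingly flat or spindle-shaped glia, negative or weak for TUJ1. Cells with both strong TUJ1 and neuronal morphology should be rare, roughly zero to a few percent depending on the batch, and most will be carried-over neurons. That is a low, usable baseline against which to measure ASCL1.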